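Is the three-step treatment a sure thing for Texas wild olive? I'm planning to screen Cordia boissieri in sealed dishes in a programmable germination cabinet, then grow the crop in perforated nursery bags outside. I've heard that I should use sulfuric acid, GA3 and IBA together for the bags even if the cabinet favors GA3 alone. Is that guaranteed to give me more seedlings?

It is the best first choice, but the evidence covers one seed collection at one site in one season, so it isn't guaranteed. Expect roughly half the seed to emerge outdoors with all three, against a tenth with GA3 alone. Your cabinet still tests closed dishes, whose ranking can reverse in watered soil.

To settle it for your lot, start untreated, GA3, acid-plus-GA3 and three-step groups at once in both dishes and bags, about 70 seeds each. Count for two months at minimum, and accept a shorter recipe only if it equals the full one in bags.

For the full treatment, wear acid protection and follow this order:

1. Coat with 95% sulfuric acid for 120 minutes, unstirred. Neutralize in an agricultural lime bath, wash and dry.
2. Soak for 24 hours in 100 mg/L GA3 at room temperature, stirring twice. Drain and dry.
3. Dust with powder containing 3% IBA by mass.

Sow one seed per bag in full sun and water every second day. If you have no time for the comparison, use all three steps.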